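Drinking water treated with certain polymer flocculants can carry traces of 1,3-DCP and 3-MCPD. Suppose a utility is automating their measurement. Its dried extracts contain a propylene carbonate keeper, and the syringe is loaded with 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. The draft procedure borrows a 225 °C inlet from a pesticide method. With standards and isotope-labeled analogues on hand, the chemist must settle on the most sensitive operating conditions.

An inlet chosen for rapid evaporation can be a poor place for a reaction. At 225 °C, MSTFA is nearly a hundred degrees above its boiling point and is thought to be flushed out before it has done its work. Chloropropanols tend to respond best near 100 °C, below which sluggish reaction and poor transfer take over.

That optimum rests on limited evidence and is not found everywhere, so locate it on your instrument. First obtain complete conversion by warming a 1:1 mixture of standard and MSTFA for 60 minutes at 70 °C, without puncturing the cap. Next, make about four co-injections apiece at 60, 80, 100, 150 and 225 °C. For each setting, calculate:

Apparent yield = (co-injection area / amount injected) ÷ (reference area / amount injected).

Avoid isotope ratios here, since they cancel the loss. Select the temperature that serves the weaker analyte best in both yield and scatter.

Yields somewhat below one half are normal. Higher ones come from a 60 °C start, a 2 °C/s rise to 250 °C and 120 seconds splitless. Labeled analogues, added before extraction and calibrated with the same injection, correct the remaining shortfall.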